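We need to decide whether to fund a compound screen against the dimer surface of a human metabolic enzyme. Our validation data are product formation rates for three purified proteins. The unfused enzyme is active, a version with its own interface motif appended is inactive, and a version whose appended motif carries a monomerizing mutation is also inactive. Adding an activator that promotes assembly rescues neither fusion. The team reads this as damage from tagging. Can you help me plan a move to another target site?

Postpone the move until you have tested one more construct, because your decision rests on a control that may still be an inhibitor. A mutation that separates two mutant subunits can leave enough affinity for a tethered motif to cover an intact site almost continuously. Failed rescue is also ambiguous, since the activator may strengthen binding of the motif along with binding of the partner.

1. Build a fusion with the same linker and motif residues, scrambled to displace the main contacts.
2. Measure its rate beside the unfused and native-motif enzymes, at equal concentrations, using the enzyme form, activator and buffer intended for screening.
3. If it matches unfused enzyme while the native motif inhibits, keep the surface as a candidate. Treat the mutant as a probable weakened competitor.
4. If it is inhibited, examine another scramble and the linker alone. Inhibition by all of them points to fusion damage, leaving the site untested.

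Experience with this control is limited to one protein, so replicate before committing money. Even a specific block will not identify the excluded partner or guarantee that small molecules can bind there.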